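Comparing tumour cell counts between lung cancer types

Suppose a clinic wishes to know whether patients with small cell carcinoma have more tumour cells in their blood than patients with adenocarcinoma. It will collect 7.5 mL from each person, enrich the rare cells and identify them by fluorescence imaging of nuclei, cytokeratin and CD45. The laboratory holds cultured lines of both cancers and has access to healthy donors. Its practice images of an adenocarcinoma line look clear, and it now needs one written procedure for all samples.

A hasty comparison could report fewer tumour cells in one group simply because its cells contain less cytokeratin. Pooled direct conjugates find most strongly expressing cells but can miss about nine in ten weak ones. Covering nearly every isoform does not make a scarce protein bright, and clear images of a strong line conceal the problem. Indirect staining helps by placing several fluorescent secondaries on each primary.

1. Select compatible antibodies. Pair unlabelled mouse IgG1 cytokeratin primaries with an IgG1-specific secondary and a CD45 antibody of another subclass, such as IgG2a clone 5B1. HI30 and J33 are IgG1 and would make leukocytes fluoresce in the cytokeratin channel, as would a general anti-mouse secondary.
2. Immobilise, fix and permeabilise the enriched cells.
3. Prepare PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block for staining at room temperature.
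4. Add CK3-6H5, AE1 and AE3 at a starting concentration of 5 µg/mL. Leave for 30 minutes, then wash three times.
5. Add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL. Leave for 20 minutes, then wash three times.
6. Image and count nucleated cells that show cytokeratin and lack CD45.
7. Before testing patients, settle concentrations, exposures and thresholds using the dimmest relevant line, unspiked donor cells and a preparation without cytokeratin primaries.
8. Spike approximately 10, 100 and 1,000 cells of each line in replicate. Calculate percentage recovery as 100 × detected / spiked, and confirm linearity.
9. If recovery disappoints, stain matched aliquots directly and indirectly, counting cells beforehand to distinguish dimness from loss.

Expect to find roughly half to three-quarters of weak expressers. Enrichment loses cells, dielectrophoretic capture holds small ones less firmly, and cytokeratin-negative cells stay dark. These expectations rest on limited evidence from cultured cells and apply to the protocol as a whole, so establish local recovery for both cancer types before interpreting any difference between patients.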